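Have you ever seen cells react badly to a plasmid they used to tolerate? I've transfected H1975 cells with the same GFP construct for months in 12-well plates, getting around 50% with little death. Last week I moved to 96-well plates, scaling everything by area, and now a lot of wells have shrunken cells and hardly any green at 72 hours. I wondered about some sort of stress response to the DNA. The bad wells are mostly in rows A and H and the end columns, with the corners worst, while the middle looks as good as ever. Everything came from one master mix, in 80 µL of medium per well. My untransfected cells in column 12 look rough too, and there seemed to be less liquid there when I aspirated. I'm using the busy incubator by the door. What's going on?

This looks like evaporation from the outer wells, which concentrates the medium until the cells shrink and stop expressing well. Your untransfected cells are suffering too and the middle wells are fine, so the plasmid isn't to blame. With only 80 µL, three days in a frequently opened incubator is enough to do it.

For the next plate:

1. Use only the inner 60 wells, including for controls, and fill the outer 36 with 200 µL of sterile PBS or water.
2. Raise the medium to 150 to 200 µL. To keep your working transfection conditions, transfect in 80 µL and top up after 4 to 6 hours.
3. Fill the incubator's water pan and put the plate toward the back, ideally in a quieter incubator.

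To confirm it, leave a spare plate with 80 µL of medium per well in the old spot for 72 hours, then compare corner and center volumes with a pipette. You can run this alongside your next experiment.

If you need all 96 wells, use a plate with a fillable moat, or keep it in a loosely covered box with a dish of sterile water. I'd repeat any quantitative comparisons from last week's plate, since even the second ring of wells may have been affected.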